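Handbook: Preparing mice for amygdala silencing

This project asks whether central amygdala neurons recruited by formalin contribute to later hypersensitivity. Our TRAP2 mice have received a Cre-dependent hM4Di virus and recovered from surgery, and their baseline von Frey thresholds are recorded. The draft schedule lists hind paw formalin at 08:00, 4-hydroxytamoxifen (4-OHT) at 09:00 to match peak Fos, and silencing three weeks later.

The 09:00 dose comes just after restraint and a needle prick, which themselves activate the central amygdala. The resulting CreER lingers, so hM4Di would also end up silencing neurons that responded to handling.

1. Habituate for five days, house singly from three days before labeling through the following day, and label without general anesthesia. This limits unrelated activation.
2. **Move 4-OHT (50 mg/kg intraperitoneally, aqueous vehicle) to 13:00.** Saline alone still raises labeling at two hours. By five, that response has largely faded while formalin activity continues.
3. Before committing the virus cohort, test formalin and saline at both delays in reporter mice, alongside 4-OHT alone. Evidence for five hours is preliminary.
4. Divide each mouse's amygdala cell density by its primary visual cortex density to correct background, provided treatment leaves that cortex unchanged.
5. Adopt the delay where saline approaches 4-OHT alone and formalin stays high, even if fewer cells are labeled. Wrongly tagged neurons cannot be excluded during silencing.

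Late dosing favors neurons active as sensitization develops and may miss those active only in acute pain.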